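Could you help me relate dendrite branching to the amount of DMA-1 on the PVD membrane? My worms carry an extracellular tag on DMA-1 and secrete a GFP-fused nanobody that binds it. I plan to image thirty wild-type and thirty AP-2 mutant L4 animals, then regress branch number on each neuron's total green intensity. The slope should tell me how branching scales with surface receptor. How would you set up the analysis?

Change the predictor before fitting anything. Your green marks receptor that is on the surface or once was. AP-2 loss dims this reporter in PVD, probably because internalized receptor normally supplies most of the signal, although reduced expression, surface delivery or nanobody supply could also explain it. Your regression could therefore assign the mutants a surface shortage they don't have.

Instead, tag endogenous DMA-1 with extracellular pHluorin and measure the signal quenched by a brief pulse of membrane-impermeant acid, confirming that the acid reaches PVD in your preparation. Regress branch number on that value.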